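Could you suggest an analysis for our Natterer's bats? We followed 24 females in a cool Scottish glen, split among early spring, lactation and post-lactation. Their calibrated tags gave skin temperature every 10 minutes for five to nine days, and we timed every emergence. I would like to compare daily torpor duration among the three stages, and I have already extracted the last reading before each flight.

Set those preflight readings aside. Spring and post-lactating females especially can read cold for days, even when leaving, so both preflight and modal references would undercount their torpor.

Give each female a cutoff 3°C below the 80th percentile of her entire valid record. Sum daily minutes wherever at least two consecutive readings fall beneath it.

This is a working rule without physiological validation, so inspect every trace before comparing stages. The percentile must land among truly warm values. If it does not, or long cold stretches score as normal, report her durations as lower bounds.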